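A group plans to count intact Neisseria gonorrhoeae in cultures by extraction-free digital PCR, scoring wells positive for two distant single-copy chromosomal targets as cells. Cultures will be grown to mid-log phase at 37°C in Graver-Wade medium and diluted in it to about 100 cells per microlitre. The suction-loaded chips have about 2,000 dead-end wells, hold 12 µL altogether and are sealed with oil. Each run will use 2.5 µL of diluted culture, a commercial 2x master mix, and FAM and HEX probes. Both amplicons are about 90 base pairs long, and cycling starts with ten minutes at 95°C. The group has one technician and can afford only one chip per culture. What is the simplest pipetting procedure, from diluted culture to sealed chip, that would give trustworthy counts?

What would I try first? I would stir the culture into complete reaction mix, load it and seal. That counts cells provided each keeps its DNA until it reaches a well.

Is crowding a problem? I expect 2.5 × 100 = 250 cells, and 250/2,000 = 0.125 per well, which Poisson correction handles easily. Will they open? Ten minutes at 95°C should lyse gonococci, and short amplicons are forgiving. Do multiple chromosome copies matter? They do not while they stay inside one cell, although an unseparated diplococcus will count as one unit.

But do I know that the cells stay intact in master mix? I do not. Dilution in growth medium protects them only until that step. Gonococci autolyse readily, and PCR mixes are typically alkaline and may contain undisclosed detergents. Early lysis could separate the targets on broken DNA, lowering the count, or scatter several chromosomes from one cell, raising it. The chip would amplify well, and I might blame any single-positive wells on free DNA in the culture.

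Would working quickly be enough? Perhaps, but I do not know the lysis rate, and one chip per culture allows no routine comparison. Can I avoid the exposure instead? Dead-end wells retain what enters them, so I can draw in the culture first and the reagents afterwards. Lysis within a well is then harmless. The new risk is uneven filling, but I can see that directly.

I would therefore prepare 6 µL of 2x mix with 3.5 µL of primers, probes and water, giving 6 + 3.5 = 9.5 µL. I would gently resuspend the freshly diluted culture, load 2.5 µL, and follow it with the reagents just as the inlet empties, admitting no air, for 2.5 + 9.5 = 12 µL. Then I would seal with oil and cycle promptly.

My one precaution would be a single initial chip with dye in the medium, to confirm that the first liquid spreads evenly among the wells. If it does, I am fairly confident of trustworthy counts, whether or not this mix lyses gonococci.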